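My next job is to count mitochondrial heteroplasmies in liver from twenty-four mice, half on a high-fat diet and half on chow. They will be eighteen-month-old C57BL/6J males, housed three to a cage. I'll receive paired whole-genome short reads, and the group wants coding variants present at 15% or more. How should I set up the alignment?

I'll be comparing groups on a count that partly depends on how well the reads fit a template. An unrelated trait that lifts a score can fake a difference, as crossing nerve fibres lift an MRI index meant to follow water along brain vessels. With mitochondria, animals from a deep lineage other than the reference's pick up spurious mixed sites.

But that takes divergence, and where would mine come from? These mice are one inbred strain, the very strain behind the standard mouse assembly, including its mitochondrial sequence. Neither diet group is distant from it.

I'll map once to the standard mouse mitochondrial reference, keep deduplicated, properly paired reads with mapping quality above 30, and compare the diets on the resulting counts.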